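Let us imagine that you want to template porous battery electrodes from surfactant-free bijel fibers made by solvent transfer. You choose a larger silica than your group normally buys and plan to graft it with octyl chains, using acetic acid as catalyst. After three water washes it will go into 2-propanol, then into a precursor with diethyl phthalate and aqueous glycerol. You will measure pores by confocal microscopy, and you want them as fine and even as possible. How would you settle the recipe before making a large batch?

Most of us would first vary the amount of silane and check contact angles on dried films. Grafting does matter, but those angles are nearly blind to another variable, the pH of the washed dispersion.

Small silica particles dodecyl-grafted with acetic acid remain near pH 3 after three washes. At 13% grafting, raising them to pH 8 before they enter 2-propanol takes the pores from around 10 µm to under 1 µm. The leading explanation is that they carry more negative charge into the alcohol. With your larger particles and shorter chains, a benefit is something to expect and check.

Here is how. Work out the moles of silane as target fraction × silica mass × specific area × silanol density / Avogadro's number, using your own silica's values. Take 13% as a starting point. Graft in ethanol, water and acetic acid at 70 °C, wash three times and measure the pH.

If it is acidic, split the dispersion three ways. Leave one portion alone, and bring the others to pH 7 and pH 8 with 0.1 M NaOH. Add it gently, because silica dissolves above pH 10. Centrifuge and redisperse each portion twice in 2-propanol, to 30–40 wt% solids.

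Make matching precursors with 16 wt% particles, in liquids near 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%) by volume. Extrude into toluene. Just for imaging, swap in hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide and Nile Red, since hexane alone can destroy the fibers. Look all the way from core to rim, because a fine surface can cover a coarse interior.

Now let the images choose. If an adjusted portion is finest throughout, scale up at that pH. If all three are equally fine, keep the simpler preparation. If all are coarse, change the grafting level and compare again before you scale up.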